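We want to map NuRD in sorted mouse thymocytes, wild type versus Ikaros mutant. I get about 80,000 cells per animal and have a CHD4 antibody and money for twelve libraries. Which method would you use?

I would use CUT&RUN, which suits 80,000 cells and lets each mouse be its own replicate. Conventional CHD4 ChIP usually needs millions of cells, and CUT&Tag's bias towards open chromatin is awkward when accessibility may differ between genotypes.

Spend the libraries on five mice per genotype and one IgG per genotype, pooling spare cells for the controls. Sort the same developmental stage from young, preleukaemic animals, and process both genotypes together. Bind fresh cells to concanavalin A beads, incubate overnight with antibody at 1:50 to 1:100, and digest for 30 minutes on ice. Add spike-in DNA in proportion to cell number and aim for 10 million read pairs each.

First, pilot the antibody on 80,000 unsorted thymocytes, alongside IgG and H3K4me3, checking known Ikaros targets by qPCR. Titrate digitonin using trypan blue. If CHD4 is weak, try 0.1% formaldehyde for one to two minutes, since remodellers bind transiently. If that fails, pool mice for ChIPmentation with DSG and formaldehyde fixation.

CHD4 also belongs to ChAHP, with ADNP, so its peaks are not all NuRD, and it could stay at a site that NuRD has left. If you can get an MTA2 or MBD3 antibody, use three mice per genotype for CHD4 and two per genotype for that subunit. Check which sites are shared and whether both change in the same direction, relying on the NuRD-specific subunit where they disagree. Otherwise, report CHD4 occupancy and be cautious about peaks over SINE B2 repeats, where ChAHP binds.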